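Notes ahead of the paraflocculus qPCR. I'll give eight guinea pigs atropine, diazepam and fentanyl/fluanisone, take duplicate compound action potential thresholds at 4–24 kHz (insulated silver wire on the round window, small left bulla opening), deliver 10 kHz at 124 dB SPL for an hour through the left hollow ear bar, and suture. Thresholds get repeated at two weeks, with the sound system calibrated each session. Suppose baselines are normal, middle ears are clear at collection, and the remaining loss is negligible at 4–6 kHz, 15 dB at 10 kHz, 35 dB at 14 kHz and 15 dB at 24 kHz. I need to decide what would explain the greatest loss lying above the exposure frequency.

Reading a threshold audiogram as a map of damage assumes that each quiet tone probes its own cochlear place. Round window recording is well established in guinea pigs, and that assumption holds reasonably at these moderate losses. However, the map depends on outer hair cell amplification. At 124 dB that contribution is saturated, and the vibration peak moves basally, to a place normally tuned to higher frequencies.

Could your preparation have caused the loss instead? Cooling through an open bulla or injuring the round window can raise thresholds, but usually affects the highest frequencies most, while conductive problems tend to give broader losses. To explain your result, surgery or anaesthesia would have to produce a lasting 35 dB notch that improves by 20 dB at 24 kHz and spares 4–6 kHz. With normal baselines, clear middle ears and fresh calibration, that is unlikely.

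You are seeing the classic half-octave shift: 10 kHz multiplied by the square root of two is about 14.1 kHz. The intense tone most strongly stressed the region that detects quiet 14 kHz tones, probably damaging its outer hair cells or their stereocilia. You can treat this as the expected acoustic lesion for your qPCR.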